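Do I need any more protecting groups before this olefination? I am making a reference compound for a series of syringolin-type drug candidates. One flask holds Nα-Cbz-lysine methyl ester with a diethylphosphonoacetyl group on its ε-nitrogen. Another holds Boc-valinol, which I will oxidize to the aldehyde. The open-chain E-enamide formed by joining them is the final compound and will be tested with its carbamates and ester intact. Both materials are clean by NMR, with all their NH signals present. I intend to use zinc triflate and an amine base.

No, you can run it as planned.

Extra protection matters when the phosphonate and aldehyde belong to one chain that must close into a twelve-membered lactam. With two secondary amides, that chain often cyclizes poorly. One then puts 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, by reductive amination before phosphonoacetylation. One avoids the amide beside the aldehyde, where Dmb can prevent closure, probably through crowding.

Your partners are separate molecules, and your product stays open. Nothing has to fold, so Dmb would only add steps, and the acid needed to remove it would also take off your Boc group.

1. Oxidize Boc-valinol with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for about 90 minutes, checking by TLC that the alcohol is consumed.
2. Wash with aqueous thiosulfate and bicarbonate, dry, and concentrate without heating. Use the aldehyde promptly and skip chromatography, because protected α-amino aldehydes racemize readily.
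3. Stir the phosphonate in dry THF under nitrogen with Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2 equivalents) and triethylamine (4 equivalents). These mild conditions tolerate amide and carbamate NH groups.
4. Add a slight excess of the aldehyde in THF. Work at an ordinary concentration, since high dilution would only slow a reaction between two molecules. You do not need a syringe pump.
5. Stir overnight at room temperature, and check for remaining phosphonate by LC-MS.
6. Quench with aqueous ammonium chloride and extract into ethyl acetate. Wash with brine, dry, concentrate and purify on silica.
7. Confirm the expected mass and look for a vinyl coupling near 15 Hz, which establishes the E-alkene. Inspect the NMR and HPLC data for a second diastereomer, which would suggest that some aldehyde had racemized.

The purified product is your reference compound, and it needs no deprotection.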